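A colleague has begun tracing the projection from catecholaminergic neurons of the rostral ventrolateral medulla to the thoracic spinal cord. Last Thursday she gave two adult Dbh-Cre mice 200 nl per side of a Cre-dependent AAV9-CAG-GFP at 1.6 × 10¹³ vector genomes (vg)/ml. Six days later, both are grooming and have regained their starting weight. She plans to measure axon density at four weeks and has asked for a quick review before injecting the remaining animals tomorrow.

Most people would take two healthy mice as permission to repeat the injection. Six days is too early to judge, however. AAV delivered to the ventrolateral medulla has been linked to toxicity that appears abruptly after two to three weeks, and each side has received 3.2 × 10⁹ vg.

She should postpone the cohort, alert veterinary staff, and examine both mice daily for weight loss, altered breathing and inactivity, with humane endpoints fixed now.

A fresh pilot should use stock diluted tenfold in cold sterile PBS. Three 50 nl injections along the target, each followed by a five-minute pause, would deliver 2.4 × 10⁸ vg per side. The 300 µm spacing used for the neighboring nucleus ambiguus may need adjusting to her cell group.

This regimen is borrowed from cardiac tracing, and neither its safety nor its sensitivity for spinal axons is assured. She should proceed once pilot mice stay well for four weeks and GFP immunostaining reveals cord fibers. Late illness means reducing the dose again, while faint fibers mean improving detection first.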